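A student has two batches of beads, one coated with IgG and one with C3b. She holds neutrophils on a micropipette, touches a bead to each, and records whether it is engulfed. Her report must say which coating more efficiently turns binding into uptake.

**Can her counts answer this?**

No. Pipette-fed cells readily engulf both types, whereas in suspension many bound C3b beads remain external. Her technique suits questions about mechanics.

**What should she do instead?**

She should shake cells with fluorescent beads at matched, nonsaturating opsonin densities, chill and split each sample, and quench external fluorescence in one half.

**Which number ranks the coatings?**

She needs the internalized fraction, (Q/U − r)/(1 − r), compared within donors. Q/U is the quenched-to-unquenched ratio of background-subtracted mean fluorescence across all neutrophils, and r is that ratio for free beads.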